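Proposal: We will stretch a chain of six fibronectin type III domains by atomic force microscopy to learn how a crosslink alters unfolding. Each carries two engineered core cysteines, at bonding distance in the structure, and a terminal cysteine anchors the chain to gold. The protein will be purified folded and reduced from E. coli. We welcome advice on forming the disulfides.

Review: Most readers would ask whether the sulfurs can meet, but the structure answers that. My concern is that whatever is added to the solution must act inside something tightly packed. Enclosed targets receive little of an applied agent and so seem unresponsive. An active antibiotic can fail against bacteria in tubing implanted under a mouse's skin, probably because tissue plugs the tube and keeps the drug out.

Here the fold may shelter the cysteines, leaving domains reduced and suggesting that crosslinking changes nothing. Buried pairs in titin domains stay mostly reduced after days in 0.3% hydrogen peroxide, probably for this reason. For fibronectin that is a suspicion, so compare unfolding steps in untreated protein and in aliquots oxidized with and without a copper catalyst.

Start from the titin conditions: 1 mM CuCl₂ and 0.3% peroxide overnight, without reductants or chelators, trying both 4 °C and room temperature. Then free the anchor with 20 mM TCEP for 30–60 minutes on ice, which well-buried bonds should survive, and finish by size exclusion.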